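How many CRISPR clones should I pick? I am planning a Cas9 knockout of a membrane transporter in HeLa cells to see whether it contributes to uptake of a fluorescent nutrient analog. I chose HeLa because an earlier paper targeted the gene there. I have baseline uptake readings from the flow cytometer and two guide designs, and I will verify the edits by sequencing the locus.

Best answer: Before counting clones, establish that HeLa expresses the transporter. Cas9 can edit a silent gene, so you could spend months obtaining perfect frameshifts that remove no protein. Clonal variation or off-target cuts could then pass for an uptake phenotype. An earlier paper does not exclude this.

Find several HeLa RNA-seq studies that have nothing to do with your transporter, and keep their untreated or vehicle samples. Express the gene as parts per million by dividing its value by the protein-coding sum and multiplying by 1,000,000. Check that TBP is readily detected in each sample. If your gene repeatedly comes in under roughly one, plan on another line.

That cutoff is only a guide, and HeLa stocks vary, so run qPCR on yours beside a known expressing line. Be wary of a Ct around 35 or a lag of at least five cycles behind TBP, and check protein with a validated antibody. Edit only where expression is convincing. If HeLa is negative, adding the transporter and comparing with empty vector can still show whether it is able to increase uptake.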